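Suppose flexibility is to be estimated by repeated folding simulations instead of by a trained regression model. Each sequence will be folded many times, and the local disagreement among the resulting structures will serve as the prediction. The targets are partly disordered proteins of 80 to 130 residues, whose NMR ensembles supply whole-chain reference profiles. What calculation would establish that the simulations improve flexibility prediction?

An NMR ensemble is a set of conformers compatible with experimental restraints. To isolate their local spread, superpose each sliding 10-residue window independently and average the RMSDs covering each residue. Call this profile y.

Now define b from PSIPRED as 1 for helix, 2 for strand and 3 for coil. This crude profile correlates with y, perhaps because loops vary more, or perhaps because tails and disordered stretches count as coil. Several established disorder and B-factor predictors do no significantly better job.

It follows that a positive correlation for the simulated profile x cannot demonstrate progress. The relevant quantity, for each held-out protein, is

d = Spearman(x, y) − Spearman(b, y).

Each protein supplies one pair, so summarize d by its median, confidence interval and Wilcoxon signed-rank test. This subtraction has not been weighed against controlling for predicted disorder and terminal distance, so do that too. Even simulation from a known structure gives a median correlation near 0.7, which sets the practical scale.

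Claim better ranking of ensemble spread if d is clearly positive, and otherwise claim no gain.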